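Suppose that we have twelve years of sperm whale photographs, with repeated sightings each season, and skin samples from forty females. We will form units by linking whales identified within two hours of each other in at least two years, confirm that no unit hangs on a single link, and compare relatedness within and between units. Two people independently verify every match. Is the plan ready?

Mistaken identity is the obvious concern, but independent matching guards against it. More troubling is a rule that can add connections and never remove them. Given a long record, such a rule treats companionship during a few years as membership throughout.

Here, two units that gradually merged would appear always to have been one, as would two matrilines that are often apart. Many links can join them, so the single-link check would pass. If the sets are poorly related to each other, within-unit relatedness will fall, and kinship will seem less important than it is.

The unit list is therefore only provisional. For each well-observed year, calculate daily half-weight association indices from shared surface clusters, and look for modularity above roughly 0.3. Tabulate the subsets' days together and apart. If separation gives way to sustained, near-constant company, keep the original units and record when they merged. If association merely fluctuates, keep one unit with labelled modules. No validated cutoff separates these patterns, so test kinship both pooled and split.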